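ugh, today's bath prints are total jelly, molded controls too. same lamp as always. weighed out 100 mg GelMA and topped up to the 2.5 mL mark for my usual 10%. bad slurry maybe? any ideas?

Your GelMA is too dilute: 100 mg in 2.5 mL is 4%, not 10%. That would explain the jelly, and since the molded controls never touched the bath, the slurry is unlikely to be at fault.

1. Remake it with 250 mg in a final 2.5 mL, or 100 mg in a final 1 mL. To rescue uncured leftovers, add about 60 mg of GelMA per mL.
2. Dissolve it fully at 37 to 40 °C, protected from light, with your usual initiator concentration. Check that calculation too, in case the same volume slip carried over.
3. Cure one molded disc at your normal settings before printing, then give it 15 minutes in PBS at 37 °C. Warming melts any purely physical gel, so you'll see whether it really crosslinked.

If a true 10% disc is still soft, try fresh initiator, then check the lamp's distance and output. I wouldn't bother curing today's prints for longer, since extra light won't make up for the missing polymer.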